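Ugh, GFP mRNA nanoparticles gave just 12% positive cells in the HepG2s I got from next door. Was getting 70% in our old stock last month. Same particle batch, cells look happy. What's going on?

My first suspect is the cells, since HepG2 stocks vary a lot between labs, and dense clumps transfect poorly. Dissociate them well and dose the next day at 50 to 70% confluence.

If you also switched to their medium, suspect the serum. Lipid nanoparticles usually rely on ApoE for uptake, so use your old lot or add about 1 µg/mL ApoE3. The particles could also have faded in a month, especially after freezing and thawing.

Thaw your old stock and compare both stocks in both sera, with a commercial mRNA transfection reagent as a positive control. If the particles fail everywhere but that works, make a fresh batch. If only the borrowed cells fail, go back to yours. Keep theirs separate until they've passed a mycoplasma test.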